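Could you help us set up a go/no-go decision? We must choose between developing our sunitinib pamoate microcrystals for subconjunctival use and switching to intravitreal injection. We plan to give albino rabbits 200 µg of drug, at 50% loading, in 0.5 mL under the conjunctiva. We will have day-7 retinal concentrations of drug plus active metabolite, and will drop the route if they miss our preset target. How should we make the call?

Change the injection before you let it decide the program. For these crystals, expect rabbit retinal levels at a week to be about five times lower with 0.5 mL than with 5 µL. A route capable of doubling your target could therefore appear to reach less than half of it.

Prepare 80 mg/mL solids in saline with 0.04% polysorbate 80 and 0.5% methylcellulose, combining them right before use so that the crystals have little time to change. Assay a few 5 µL shots through a 27-gauge needle to verify that each carries 200 µg. Dose several rabbits that way, then compare the day-7 mean and its confidence interval with your target.

Passing will tell you about concentration at one week in albino eyes. Efficacy, tolerability and duration need their own experiments.

Base the decision on the 5 µL data. Add animals if the interval straddles the target, reconsider the dose or route if it lies wholly below, and advance to efficacy testing if it lies above.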